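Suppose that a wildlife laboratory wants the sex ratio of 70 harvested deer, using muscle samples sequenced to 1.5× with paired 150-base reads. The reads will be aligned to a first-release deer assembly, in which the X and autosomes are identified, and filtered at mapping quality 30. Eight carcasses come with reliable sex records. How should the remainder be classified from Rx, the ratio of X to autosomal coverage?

The measurement needs an interpretive rule, and the nearest one to hand comes from another system. Rules of that kind silently preserve features of the cases behind them. In chemistry, an NMR signal that reports a ring's movement along a molecular thread shifts in the opposite direction once a bulky porphyrin is attached, probably through folding. Read by the old rule, a working switch looks broken.

For Rx, the old rule is human: a confidence interval above 0.80 means female, and one below 0.60 means male. Sheep mapped to Oar_v4.0 depart from it even at good coverage, with females near 0.74 and males near 0.42. Incomplete assembly is the suspected reason, so a new deer reference warrants checking. A similar drop would exclude females and inflate the male share.

The laboratory should let the deer values determine the boundaries. It should plot all 70, confirm two modes, and find their centres by k-means. The upper should be about double the lower, and the eight recorded animals should fall in the appropriate groups. Two cutoffs then go inside the gap, as 0.65 and 0.50 do for sheep. An animal is XX if its entire interval, Rx ± 1.96 standard errors, lies above the higher cutoff, XY if it lies below the lower, and otherwise undetermined.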